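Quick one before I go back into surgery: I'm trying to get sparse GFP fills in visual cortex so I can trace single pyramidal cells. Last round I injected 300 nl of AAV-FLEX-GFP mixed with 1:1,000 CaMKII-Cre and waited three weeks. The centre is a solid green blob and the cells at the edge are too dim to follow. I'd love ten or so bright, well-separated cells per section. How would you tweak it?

Dilute the Cre much further, to about 1:20,000, and keep the FLEX-GFP concentrated. Cre sets how many cells are labelled, while reporter copy number largely sets their brightness. Your centre has too many Cre-positive cells, and the edge cells are probably dim because they received little reporter.

1. Use a final Cre dilution of 1:20,000 if you only get one try, assuming a stock near 10^13 vg/ml. If you can, bracket with 1:10,000 and 1:50,000 in other hemispheres or animals, since batches differ.
2. Keep the FLEX-GFP at roughly 5 × 10^12 to 10^13 vg/ml in the final mix, or as near undiluted as your stock allows.
3. Make fresh serial dilutions in low-binding tubes, using sterile PBS with 0.001% Pluronic F-68 if you have it. For 1:20,000, dilute the Cre 1:100, then 1:20, and add 1 µl of that to 9 µl of reporter.
4. Keep the 300 nl for now, so you're changing one thing. Inject at about 30 to 50 nl per minute and wait 5 to 10 minutes before withdrawing. Reducing the volume alone tends to give you a smaller blob.
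5. Allow three to four weeks for expression, then stain with anti-GFP to bring up thin branches. Cut at 200 to 300 µm and clear the sections if you want reasonably intact dendritic trees, allowing a few days for antibody penetration.

Check the first brain before injecting the whole cohort. If it's still crowded, dilute the Cre another three- to fivefold, and if you get only one or two cells, use about three times more. Sparse but dim cells need more reporter or more time.

If the blob barely changes with dilution, inject FLEX-GFP alone to test for Cre-independent expression, and switch preps if it lights up. Should brightness remain the limit, a Tet-amplified system such as Supernova is a good fallback.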